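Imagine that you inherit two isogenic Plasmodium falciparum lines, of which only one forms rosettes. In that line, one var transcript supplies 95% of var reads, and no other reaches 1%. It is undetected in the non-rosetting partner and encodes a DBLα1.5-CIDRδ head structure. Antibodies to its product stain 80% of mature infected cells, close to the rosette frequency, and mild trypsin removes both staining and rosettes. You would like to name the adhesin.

Go straight to functional confirmation of that one variant. Make its NTS-DBLα, incubate it with uninfected erythrocytes at 100 µg/ml for an hour on ice, and measure binding by flow cytometry beside rosetting and non-rosetting control domains. Then add IgG against the domain to rosettes at 0.1–100 µg/ml for an hour at 37°C, with IgG to an irrelevant variant for comparison. If binding and disruption agree with your staining, you have your answer.

When would I ask for more? I would do so if two or more transcripts were abundant and enriched. Cells may occasionally display two variants, although the evidence is limited, and then an exclusive, well-stained variant might merely accompany the adhesin. You would test all of them together, even one weakly transcribed in the partner line.

But look at your profile. One transcript has 95% of the reads and the rest are traces, so there is no abundant rival. This is ordinary single-variant expression, and immunizing against the minor variants would add cost for no good reason.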